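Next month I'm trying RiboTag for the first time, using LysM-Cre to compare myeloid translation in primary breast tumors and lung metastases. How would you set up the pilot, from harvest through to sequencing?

I'd pilot three or four Cre-positive RiboTag mice with paired tumors and metastases, plus a tumor-bearing Cre-negative control for background and a tumor-free lung. LysM-Cre also labels alveolar type II cells, so lung pulldowns will contain epithelial transcripts.

1. Dissect metastases closely and snap-freeze immediately. Save tissue for HA staining and flow, since different neutrophil and macrophage proportions can mimic regulation. So can uneven tagging, as LysM-Cre may label myeloid cells, especially neutrophils, less completely in mammary tumors than in lung. This may not hold for your model or RiboTag, so measure each subset's HA-positive fraction at both sites by intracellular flow against the Cre-negative control.
2. Dounce cold at 5 to 10% weight per volume in polysome buffer containing 1% NP-40, 100 µg/mL cycloheximide, DTT, heparin, and RNase and protease inhibitors.
3. Clear at 10,000 g for ten minutes and save 5% as input.
4. Incubate with about 5 µg anti-HA for four hours, then protein G beads overnight, all at 4 degrees.
5. Wash three times in buffer containing 300 mM KCl and extract on a micro column with DNase. Aim for RIN above 7.
6. Check by qPCR for Lyz2 and Itgam enrichment, Col1a1 depletion and Sftpc carryover. If Sftpc dominates, consider sorting myeloid cells first.
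7. Prepare inputs and pulldowns together with one low-input kit and sequence about 30 million reads each.

Practice on spare tumor cut to metastasis size to see whether you need pooling. You'll measure ribosome-associated mRNA, so translation efficiency would also require total RNA from sorted myeloid cells.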